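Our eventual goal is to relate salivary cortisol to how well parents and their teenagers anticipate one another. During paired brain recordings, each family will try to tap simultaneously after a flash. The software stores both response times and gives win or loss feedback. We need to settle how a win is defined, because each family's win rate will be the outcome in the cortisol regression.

Hurried taps follow a shared flash after similar delays, so their gap often falls below the usual (RT1 + RT2)/8 without coordination. Your regression could then reflect haste. Fast response times (RTs) therefore need smaller margins. Using seconds, take A = (exp(RT) − 1)/2.5 below 1.6 and A = RT elsewhere, and require |RT1 − RT2| < (A1 + A2)/8. Warn families that speed makes winning harder, withholding the equation and changeover point. Findings across labs are inconsistent and racing can still succeed, so verify beforehand that pairs told to coordinate beat pairs told to hurry.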